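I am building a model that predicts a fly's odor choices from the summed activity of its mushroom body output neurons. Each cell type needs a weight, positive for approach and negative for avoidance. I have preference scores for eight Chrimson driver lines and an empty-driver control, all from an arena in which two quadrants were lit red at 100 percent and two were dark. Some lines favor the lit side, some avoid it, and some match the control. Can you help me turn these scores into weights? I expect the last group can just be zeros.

Measure preference at lower intensities before you fix any sign or enter any zero. Your scores describe what each line does at one light dose. An activation effect can fade as the light gets stronger, or switch between approach and avoidance. A zero could therefore remove a cell that matters, and a wrong sign would carry into every prediction involving that cell. Rescaling the existing scores cannot recover this information.

1. Test all eight lines at 1, 5, 20 and 100 percent. Each needs its own series, because a dose that suits one driver may not suit another.
2. Run the empty-driver control at all four settings. Flies respond to the light itself, and their baseline preference can also reverse with brightness.
3. Measure irradiance at fly height, since percentages do not carry over between arenas with different diffusers. Record frequency, duty cycle and duration and leave them unchanged, lighting the quadrants only during the choice period. Multiply peak irradiance by duty cycle to get the mean.
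4. Score preference as (flies in light − flies in dark) / total flies. At each setting, take the line's mean minus the control's mean, with a confidence interval. Correct across lines and doses, and test each genotype-by-dose interaction.
5. Inspect the tracks. Flies that stall under strong stimulation collect in the lit quadrants and can look attracted.
6. Widen the range where only an extreme setting works, and confirm effects with flies from new crosses. If you can, record the cells at settings that do and do not change behavior.

Then assign weights. Where replicated effects agree in direction, use that sign and state the range tested. Where the direction changes, run the model with both signs and report which predictions survive. Use a provisional zero only where the effect is negligible at every dose.

Reversals have been described in only a few neurons, so many of your signs may stand. Dim light is not automatically the truer condition, which is why the full curves should accompany the model.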